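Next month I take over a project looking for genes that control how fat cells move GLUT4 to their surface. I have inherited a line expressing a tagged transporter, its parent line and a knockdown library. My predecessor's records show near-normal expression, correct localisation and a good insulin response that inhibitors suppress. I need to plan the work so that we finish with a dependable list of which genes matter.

I should measure endogenous GLUT4 in the parent line if I can, and use the tagged line only after it reproduces the parent's knockdown responses. Nothing in the records tests that ability. A reporter can look this good and still return mostly false negatives, which I would never discover by following up hits alone.

My pilot will therefore put about ten established regulators through both lines at comparable depletion, using no insulin, a submaximal dose and a maximal dose. Every surface signal gets divided by its matching non-targeting control. Then I plot tagged against native GLUT4 responses, hoping for a slope near one and scatter no worse than my replicates.

A flat plot alone would be ambiguous, so I need the same plot for endogenous transferrin receptor. If that one has a slope near one, the fault probably lies with the reporter. If it is also flat, I look at delivery and noise first.

This concern comes from a single construct and cell model, and my line may pass. Either way, I will reserve reporter-free cells to retest any negative we care about.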